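When you add a compound partway through an infection and the readout depends on metabolism, the medium change that delivers it can be a treatment in itself. In HeLa cells infected with Chlamydia trachomatis L2, replacing the medium at 24 hours, with nothing added, partly suppresses host histone hypermethylation at 48 hours. Refreshing every well keeps the comparison between compound and vehicle fair, but it understates the infection's effect, and nothing on the plate reveals the loss.

One possible explanation is that fresh medium resupplies something that many histone demethylases need, such as iron. It could instead act by removing accumulated metabolites that inhibit them, such as succinate. The same controls work in either case.

1. Keep untouched infected wells beside any that receive fresh medium with compound or vehicle, and include wells given fresh medium alone. This reveals the loss, although it does not prevent it in treated wells.
2. At 48 hours, confirm hypermethylation in the untouched infected wells, relative to uninfected cells that were also left untouched. Expect it in only some of the infected cells. Compare these wells with those given fresh medium alone to see how much signal refeeding removes.
3. If too little remains, check whether adding vehicle to the existing medium keeps methylation at the untouched level. If it does, dosing the compound that way is the first thing to try. If those wells also lose signal, look at the solvent or handling.

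The refeeding effect holds for H3K4me3 and H4K20me3 in HeLa cells grown in DMEM with 10% serum and infected at a multiplicity of 2. Don't assume that it carries over to other cells, pathogens, readouts or feeding times. Check first by running untouched and refreshed wells side by side.

Refreshing compound and vehicle wells alike is still right when you only need to know whether a compound raises or lowers methylation and enough signal remains. The suppression is partial, and effects in both directions remain detectable against a refreshed control. Refreshed vehicle wells are also the right baseline when refed cultures are your intended model and you limit your conclusions to them.

Judge the compound against vehicle wells handled identically, and judge the infection's full effect from untouched wells. If refeeding leaves enough signal for your question, keep replacing the medium. If it does not, try dosing into the existing medium.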